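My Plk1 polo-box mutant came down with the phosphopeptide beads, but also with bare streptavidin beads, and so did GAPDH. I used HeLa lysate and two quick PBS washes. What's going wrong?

Most likely your washes are too gentle. GAPDH and binding to bare beads both point to lysate carryover or nonspecific sticking, so you can't judge the mutant yet.

- Wash four or five times for 3 to 5 minutes each in 1 ml of cold 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40. Move the beads to a fresh tube before eluting, since protein also sticks to plastic.
- Reduce sticking by blocking the beads in 1% BSA for an hour and preclearing the lysate on bare beads. Start with 10 to 20 µl of beads per 0.5 mg of lysate, and bind for an hour at 4°C with phosphatase inhibitors.
- Remove aggregates by spinning the lysate at 16,000 g or more for 15 minutes just before binding.

Run wild type and mutant together on phosphopeptide, unphosphorylated peptide and bare beads. You want wild type enriched only on the phosphopeptide, with no GAPDH in any eluate.

If GAPDH persists, raise the salt to 300 mM and try magnetic beads if you're using agarose. If GAPDH clears but the mutant still binds bare beads, it is probably aggregating, so lower its expression and use fresh lysate.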